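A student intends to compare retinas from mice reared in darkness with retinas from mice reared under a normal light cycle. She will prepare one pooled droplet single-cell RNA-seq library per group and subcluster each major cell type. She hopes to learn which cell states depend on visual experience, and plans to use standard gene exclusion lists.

**What might her lists miss?** Cmss1 and Cdk8 can rise across cell types in one library and distort subclustering. This is known in mouse cortical glia, so she should check both by library in retina.

**What should she do by default?** She should remove both from the variable features before PCA and retain their counts, an inexpensive precaution.

**Would higher values after dark rearing establish a response?** No, because animals and preparation also differ, and the cause could be technical or biological. She should require replicate libraries before claiming one.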